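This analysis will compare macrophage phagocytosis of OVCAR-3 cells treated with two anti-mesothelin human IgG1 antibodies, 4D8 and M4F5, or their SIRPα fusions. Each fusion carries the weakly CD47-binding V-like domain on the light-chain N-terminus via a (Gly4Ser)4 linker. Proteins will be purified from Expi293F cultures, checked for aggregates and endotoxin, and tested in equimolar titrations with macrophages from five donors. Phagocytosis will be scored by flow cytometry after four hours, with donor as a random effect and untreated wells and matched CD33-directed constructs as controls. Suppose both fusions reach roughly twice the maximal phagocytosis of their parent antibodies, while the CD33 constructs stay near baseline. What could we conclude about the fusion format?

Macrophages weigh an activating signal from IgG1 Fc against an inhibitory signal from CD47 on the target cell. A weakly binding SIRPα domain should occupy little CD47 by itself, but once the antibody anchors it to mesothelin, its high local concentration lets it compete with macrophage SIRPα.

The fusion might instead simply coat cells through CD47, adding Fc regardless of mesothelin. If that explained the gain, the CD33 fusion, which carries the same domain and Fc but has no antibody target on OVCAR-3, should also drive substantial uptake. It stays near baseline, so that explanation can be set aside.

We would therefore conclude that the fusion format roughly doubles maximal phagocytosis of OVCAR-3 cells in this assay, and that the benefit depends on tumour targeting. A higher plateau means that more parent antibody would not achieve the same effect, and agreement between 4D8 and M4F5 suggests that the gain is not peculiar to one binder. This fits local CD47 blockade. We will report each fusion-to-parent ratio with its confidence interval, alongside EC50 values and individual donor curves.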